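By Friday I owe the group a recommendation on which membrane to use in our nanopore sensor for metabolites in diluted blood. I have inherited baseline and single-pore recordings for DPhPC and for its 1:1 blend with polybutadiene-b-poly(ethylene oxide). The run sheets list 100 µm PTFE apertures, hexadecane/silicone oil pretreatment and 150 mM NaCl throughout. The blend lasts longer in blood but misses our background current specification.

Rejecting the blend makes sense only if that background is unavoidable, and these files cannot show that. Every run used silicone oil. Pure DPhPC is content with it, whereas the hybrid is described as leaky with it and tight with hexadecane alone. I could end up discarding the sturdier membrane over a preparation step.

The decision needs new baselines:

1. I will start with an uncontaminated chamber and new film, since re-forming a membrane keeps the old oil rim.
2. For both candidates, I will apply a drop of 4% v/v hexadecane in pentane and let it evaporate for two minutes.
3. After forming membranes and waiting five to ten minutes, I will rule out oil plugs by capacitance.
4. I will compute G = [I(V) − I(0)]/V before adding pores, looking for less than roughly 0.1 nS.

The leak's size and mechanism are unestablished, so I cannot correct the old traces. Several independent membranes per composition and oil will show whether it applies here. If the blend passes with hexadecane, I will recheck pore conductance and blood tolerance in that preparation before recommending it.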